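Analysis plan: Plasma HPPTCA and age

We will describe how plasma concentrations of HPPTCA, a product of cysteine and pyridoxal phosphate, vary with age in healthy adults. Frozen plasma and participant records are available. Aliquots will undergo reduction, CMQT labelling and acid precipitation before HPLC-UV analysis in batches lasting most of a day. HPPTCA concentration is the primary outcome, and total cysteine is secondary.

All samples, controls and calibrators will stand at room temperature for five hours between acidification and centrifugation. They will not be cooled, neutralized or stripped of excess CMQT in that interval. Although HPPTCA is unstable, rapid injection would underestimate it, because its labelling proceeds slowly and only after acid is added. Its signal rises for roughly five hours and then remains steady for at least 48 hours. Without the wait, queue position could be mistaken for a difference between participants. Cysteine changes very little over this period and will not be accepted as evidence of complete reaction.

Because these timings derive from a single laboratory, we will first inject one pooled preparation every hour and again the next day. We will log acidification and injection times and accept only measurements made on the confirmed plateau. Any change in temperature, acidity or reagent excess will trigger a new time course.

We will calibrate by peak height in pooled plasma spiked with 1–100 µM HPPTCA, subtracting the pool's own signal, and then regress participant concentrations on age.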